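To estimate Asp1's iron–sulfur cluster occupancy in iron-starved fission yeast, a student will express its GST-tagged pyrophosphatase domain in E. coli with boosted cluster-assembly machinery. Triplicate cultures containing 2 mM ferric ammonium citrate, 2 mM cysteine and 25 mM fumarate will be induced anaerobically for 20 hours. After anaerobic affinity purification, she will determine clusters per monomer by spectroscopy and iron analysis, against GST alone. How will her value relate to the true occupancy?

Occupancy depends on the cell that loads the protein. Her bacteria have abundant iron and cysteine, boosted assembly machinery and no oxygen to damage clusters. Iron-starved yeast have a restricted cluster supply, different delivery proteins and full-length Asp1. Those differences could shift occupancy from substantial to nearly zero, and anaerobic purification simply preserves the bacterial loading.

It is also possible that the bacteria fill a cysteine-containing site that never carries a cluster in yeast. Her experiment cannot settle that, but even a genuine site would probably be less occupied during starvation. GST alone accounts for iron associated with the tag and resin, but it cannot cancel either host effect. Agreement between spectroscopy and iron analysis would only validate the measurement of the bacterial product.

Her value will most likely overestimate occupancy in iron-starved yeast, by an unknown and potentially large amount. It isn't a strict upper bound either, since recombinant loading can be incomplete. She should report it as the domain's occupancy under these expression conditions. For the native figure, she needs Asp1 expressed at endogenous levels and purified anaerobically from starved and iron-replete yeast, with iron-55 labelling if material is scarce and an untagged strain for background.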